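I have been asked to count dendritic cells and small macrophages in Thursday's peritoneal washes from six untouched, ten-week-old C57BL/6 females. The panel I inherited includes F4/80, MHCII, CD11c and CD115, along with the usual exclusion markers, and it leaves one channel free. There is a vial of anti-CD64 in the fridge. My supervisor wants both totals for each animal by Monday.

My difficulty will be the F4/80-low MHCII+ cells carrying CD115 and CD11c together. Some are apparently dendritic cells, so sorting everything by CD115 would shortchange that total. CD64 won't distinguish them, and CD206 would only partly help. I'll spend the free channel on RELMα, stained after fixing and permeabilizing, with a fluorescence-minus-one cutoff. Mouse by mouse, I'll add the RELMα+ double-positives to the CD115+ CD11c− macrophages and the RELMα− ones to the CD115− CD11c+ dendritic cells. That identity is inferred, so I'll inspect the negatives for Ly6C+ maturing monocytes.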